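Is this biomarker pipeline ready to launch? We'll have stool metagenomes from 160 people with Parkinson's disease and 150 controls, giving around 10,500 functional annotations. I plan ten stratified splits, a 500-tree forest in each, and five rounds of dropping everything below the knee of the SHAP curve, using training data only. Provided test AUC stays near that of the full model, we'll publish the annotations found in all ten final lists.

Your quality check measures prediction, but what you intend to publish is agreement, and the two can come apart. Models with many interchangeable inputs can succeed using quite different subsets. Intersect those subsets, and every input that was passed over even once is gone.

For you, that means all ten forests could pass the AUC check while the Parkinson's list comes out tiny or blank. Readers would take that to mean that there are few reproducible associations.

I'd make two changes before launching. Start with averaged Gini importance, because SHAP can yield markedly fewer unanimous features without being noticeably less accurate. Fit 20 forests within each training set, giving each its own seed and validation subset, then average `feature_importances_` and find the knee. Other groups have had mixed results, so keep SHAP running on those same splits and compare selection frequencies before settling on either.

Also, don't commit to round five. If cases and controls separate easily, a handful of annotations will hold up the AUC while you delete other informative ones. At every round, save the median AUC and the features chosen in all ten splits, in eight or more, and at least once. Look first at the best-performing round, and work backwards if its list is very short.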